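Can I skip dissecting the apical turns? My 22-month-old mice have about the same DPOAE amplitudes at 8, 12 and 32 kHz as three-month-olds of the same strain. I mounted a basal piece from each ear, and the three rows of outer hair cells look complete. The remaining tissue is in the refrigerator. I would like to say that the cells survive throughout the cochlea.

Dissect the rest. Mice that age with good hearing can lose apical cells first, so an intact base and normal DPOAEs can coexist with half or more of the outer hair cells missing farther up. How widely this applies across strains is uncertain, but you can check yours. Stain the apical and middle turns with phalloidin and anti-myosin VI, then count several 100 micrometer stretches, including the 8 and 12 kHz places. Percent survival is 100 × old density / mean young density at matching positions. Normal emissions never justify discarding low counts.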